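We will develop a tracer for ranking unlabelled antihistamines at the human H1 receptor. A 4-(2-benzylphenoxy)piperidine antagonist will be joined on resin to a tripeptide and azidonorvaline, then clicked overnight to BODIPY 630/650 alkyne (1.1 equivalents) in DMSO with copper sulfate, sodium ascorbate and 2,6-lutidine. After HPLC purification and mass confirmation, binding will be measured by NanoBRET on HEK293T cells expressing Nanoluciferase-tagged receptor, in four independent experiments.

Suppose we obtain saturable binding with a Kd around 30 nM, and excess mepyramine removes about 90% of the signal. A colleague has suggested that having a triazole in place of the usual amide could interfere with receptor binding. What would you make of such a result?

The obvious reading is that you have made a useful H1 tracer. Saturation indicates a finite population of sites, and displacement by mepyramine indicates that about 90% of the signal comes from specific receptor binding. A Kd around 30 nM is convenient for competition assays, since it gives substantial occupancy at concentrations where nonspecific signal is usually modest.

Could the triazole undo that reading? A 1,4-disubstituted triazole is a common amide replacement, with similar planarity and polarity, although it is slightly longer and differs in hydrogen bonding. Here it joins the dye to the peptide linker, several residues away from the basic amine and aromatic groups that anchor the antagonist in its pocket. Linkers can contact the receptor's outer surface, so the affinity could differ somewhat from that of an amide analogue, in either direction.

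To matter for your purpose, however, the triazole would have to weaken binding enough to spoil the assay window. Your measurements were made on the purified, triazole-containing molecule, so any penalty is already included in the 30 nM Kd and the 90% specific signal. Nor would it reorder the antihistamines. They all compete against the same tracer, whose affinity is accounted for when IC50 is converted to Ki. An amide analogue would be needed only if you wanted to make a claim about which linkage is better.

The straightforward reading therefore holds, and you can proceed to ranking the compounds. Use the tracer near its Kd, allow the competitions to reach equilibrium, and define nonspecific signal with excess mepyramine. Calculate Ki as IC50 divided by (1 + [tracer]/Kd), which at 30 nM tracer is about half the IC50, and report mean pKi values with their uncertainty across independent experiments.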